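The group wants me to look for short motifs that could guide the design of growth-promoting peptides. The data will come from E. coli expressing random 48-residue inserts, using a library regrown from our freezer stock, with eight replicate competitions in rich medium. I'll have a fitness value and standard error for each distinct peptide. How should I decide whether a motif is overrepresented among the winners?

I would be treating a shared feature as evidence of a shared function, in a population that has been reproducing. But individuals also share features by inheritance. A successful ancestor passes on its irrelevant traits along with its useful one, and all of them then seem associated with success.

If one winning clone has accumulated dozens of point mutants, nearly every stretch of its sequence will look like an enriched motif. Agreement among eight replicates won't help, because all eight inherit the same variants. We could spend months designing peptides around an arbitrary piece of one insert.

A motif has to recur in unrelated families, so I must define those before searching. I'll measure Hamming distances across whole peptides, constant flanks included, and look for a range of single-linkage cutoffs that gives the same clusters. If there is none, I'll inspect alignments and report how the cutoff affects the answer. From each family I'll keep the member with the highest 1/SE², since choosing the fittest would favour lucky measurements. Then I'll test motif enrichment among rising representatives against the remaining representatives, reporting how many families support each motif.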